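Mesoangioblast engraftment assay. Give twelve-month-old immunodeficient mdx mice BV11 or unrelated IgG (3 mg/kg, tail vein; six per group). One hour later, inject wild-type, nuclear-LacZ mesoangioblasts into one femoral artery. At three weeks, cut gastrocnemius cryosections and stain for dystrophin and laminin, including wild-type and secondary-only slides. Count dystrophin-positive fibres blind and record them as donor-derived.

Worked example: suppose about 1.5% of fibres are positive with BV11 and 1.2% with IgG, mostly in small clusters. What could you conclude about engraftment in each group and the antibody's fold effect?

Let's start with what counting dystrophin-positive fibres assumes: the host cannot make any. In mdx mice, that fails. Spontaneous skipping of the mutant exon produces revertant fibres, which expand into small clusters with age. At twelve months we could plausibly see roughly one percent or more without injecting any cells, matching both our counts and their pattern.

Would our controls reveal this? Wild-type and secondary-only slides won't, because revertants contain real dystrophin, and the IgG group also received cells. Switching to alpha-sarcoglycan wouldn't help either, since revertant dystrophin restores that complex.

Now we can size the effect. The raw ratio is 1.25, but with a background of 1.0% we would have 0.5 versus 0.2, or 2.5-fold. With a background of 1.2%, the IgG group might have no engraftment. The 0.3-point gap could also be variation in reversion.

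So we cannot establish engraftment in either group or assign a fold effect, and many or most positives are probably host fibres. We should stain serial sections for nuclear LacZ, count dystrophin-positive fibres containing donor nuclei inside the laminin outline, and measure background in age-matched mice given no cells. An antibody against the exon 23 region, which revertants skip, would also distinguish donor dystrophin.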